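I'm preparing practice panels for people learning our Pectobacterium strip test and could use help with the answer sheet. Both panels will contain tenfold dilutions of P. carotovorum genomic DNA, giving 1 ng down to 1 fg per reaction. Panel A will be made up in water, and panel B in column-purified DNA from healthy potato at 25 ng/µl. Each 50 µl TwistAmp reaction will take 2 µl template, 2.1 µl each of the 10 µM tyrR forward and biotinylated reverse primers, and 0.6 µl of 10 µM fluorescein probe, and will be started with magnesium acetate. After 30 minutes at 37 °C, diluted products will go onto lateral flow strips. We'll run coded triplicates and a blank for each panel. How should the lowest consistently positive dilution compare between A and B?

The ingredient that differs between panels is potato DNA, so I want to know what it does besides imitate a sample. It can occupy recombinase-coated primers in unproductive searches and offer sites for mispriming. However, 2 µl at 25 ng/µl is only 50 ng per reaction, or 1 ng/µl. Serious background inhibition of this chemistry generally takes roughly hundreds of nanograms to micrograms. The DNA also contributes only about 3 µM phosphate, which cannot deplete the usual 14 mM magnesium. Potato polyphenols and polysaccharides could interfere, but column purification followed by 25-fold dilution should leave little. To move the endpoint reliably, these effects would need to cost most of a tenfold step, and a slight delay should be absorbed by the 30-minute incubation.

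Next I consider the water and tube walls. Very dilute DNA can stick to plastic, while potato DNA acts as a carrier, so panel A could actually be the one that deteriorates. That matters with prolonged storage, but should be small with fresh dilutions in low-binding tubes.

Then there are the labels. The strip detects anything carrying both biotin and fluorescein, including primer-probe artefacts. Your 420 nM primers and 120 nM probe are standard for the nfo format, both panels share them, and the blanks would reveal a persistent false line, so I see no likely bias.

On the answer sheet, I would put the same lowest consistently positive dilution for A and B, with both blanks showing only the control line. A genome of about 5 Mb weighs roughly 5 fg, so 100 fg supplies about 20 copies, 10 fg about two, and 1 fg usually none. My rough expectation is a shared endpoint near 100 fg, with 10 fg erratic and 1 fg mostly negative. Confirm the absolute level on your prepared panels, and accept an occasional one-step difference at the boundary.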